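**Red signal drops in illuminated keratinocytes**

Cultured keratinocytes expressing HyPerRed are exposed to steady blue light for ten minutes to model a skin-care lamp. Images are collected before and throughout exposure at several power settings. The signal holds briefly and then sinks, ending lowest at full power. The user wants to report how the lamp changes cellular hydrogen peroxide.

**Likely cause:** Blue light bleaches HyPerRed even though the probe emits red. Peroxide can increase its brightness only about twofold, while bleaching losses continue to mount. A plateau of a couple of minutes followed by a decline, faster at higher power, is therefore compatible with rising peroxide. The raw drop does not show that the lamp lowers it.

**Remedy:**

1. Express the peroxide-insensitive C199S variant in parallel cultures, and record it at every power with the same acquisition settings and schedule. This is the essential step. Detrending the active sensor against its own fitted decay would discard real signal.
2. For each cell carrying either probe, calculate f(t) = F(t)/F(before), where F is that cell's median fluorescence.
3. Average the normalized C199S values separately for each power and time point.
4. Calculate R(t) = f_sensor(t)/mean[f_C199S(t)] for every sensor cell, using the matching average.
5. Plot mean R and its uncertainty next to both uncorrected curves. If peroxide increases, the sensor loses less fluorescence than C199S and R exceeds 1.
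6. Compare the probes statistically using per-cell f values before the bleaching correction. Choose a Mann–Whitney test if bright cells skew the distribution.

**Confirm the fix:** With illumination kept to a minimum, add hydrogen peroxide to both cultures. Only the active sensor should respond. If you can remove a suspected cellular source of peroxide, doing so should shrink the corrected light response while preserving the response to added peroxide.

**Cautions:** The expected shape rests on limited evidence from yeast, so establish the plateau length and fading rate in your keratinocytes. Dim light, pulsed light or a large peroxide dose may allow raw fluorescence to rise. The calculation assumes equal bleaching of the two probes and does not yield concentrations.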